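A growth rescue test is meant to reveal which residues an enzyme needs. You give mutant versions to bacteria lacking a biotin-making enzyme and see which fail to grow. But cells need so little biotin that an overproduced, badly crippled mutant can supply it, and a catalytic residue looks unnecessary.

Similarly, a disabling mutation in a calcium channel's pore can flatten the standard entry assay while cells go on producing calcium oscillations. An undetected trickle probably keeps their stores filled. In both cases, an outcome seems independent of something that was never fully removed.

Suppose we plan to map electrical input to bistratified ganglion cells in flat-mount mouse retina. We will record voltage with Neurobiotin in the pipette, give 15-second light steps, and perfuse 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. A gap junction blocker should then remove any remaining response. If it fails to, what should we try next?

Our whole argument rests on one route having been closed, although inhibition often leaves enough activity for a sensitive readout to register. Glutamate transmission is our crippled enzyme or mutant channel, and membrane voltage is our growth or oscillation. We could work through a shelf of uncoupling drugs, believing the response independent of glutamate, while ordinary synapses carried it all along.

Where to look is a matter of retinal pharmacology. OFF signaling can survive these three drugs, probably because GluK1-containing kainate receptors are incompletely blocked. Not every lab finds this, and it may be invisible in population spiking, so test for it. Look for hyperpolarization that lasts the whole step and changes little with intensity, sometimes with a burst at offset. Then add 1 μM ACET, a GluK1 antagonist, leaving other cells equally long without it to exclude slow wash-in. If ACET largely removes the response, include it before assigning anything to gap junctions or melanopsin.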